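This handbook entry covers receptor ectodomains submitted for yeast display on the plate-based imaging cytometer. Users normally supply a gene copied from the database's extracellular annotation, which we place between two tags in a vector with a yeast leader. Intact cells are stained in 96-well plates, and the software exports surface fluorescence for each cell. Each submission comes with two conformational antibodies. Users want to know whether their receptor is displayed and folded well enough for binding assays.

Settle the insert's boundaries before judging the receptor. The annotation describes topology and can include a short hydrophobic membrane-proximal stretch outside the fold. That stretch can strongly reduce both tags and nearly abolish conformational binding. Longer exposures cannot recover protein that is missing from the surface.

1. Inspect both ends against the known or predicted structure, and flag hydrophobic residues outside the fold. Omit the native signal peptide, because the vector supplies one and keeping it can do similar harm.

2. Choose cuts, with exon junctions as candidates. Keep structural cysteines and any segment belonging to the fold or a required epitope, since removing these defeats the assay.

3. Build versions with and without each suspect segment, and run three independent inductions. This comparison matters most. The evidence comes from one protein, and the probable mechanism, aggregation with intracellular retention, has not been tested directly.

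4. Set exposures with a separate, well-displayed control, because untrimmed samples may have weak tags and antibody signals near background.

5. Measure the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibodies for folding.

6. Divide each geometric mean by that of the trimmed version. A drop in both tags shows poorer display, and a steeper antibody drop suggests poorer folding as well. A drop in the C-terminal tag alone points to truncation.

7. Heat aliquots for ten minutes at about 45 to 75 °C, then cool and stain them. Falling binding confirms that the antibodies report folding.

8. Release the construct with the best conformational binding and display.

9. If display recovers but binding remains poor, the fold may also be unstable. Mutagenize the trimmed gene at about three nucleotide changes per copy, and select for binding relative to display on a cell sorter. Verify hits with an antibody not used for sorting, a heat denaturation curve and size-exclusion chromatography of soluble protein.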